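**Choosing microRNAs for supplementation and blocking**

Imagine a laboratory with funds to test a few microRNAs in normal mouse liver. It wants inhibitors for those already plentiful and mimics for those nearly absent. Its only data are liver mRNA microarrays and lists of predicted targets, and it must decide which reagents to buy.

The arrays can guide the inhibitor order. Test each seed family's expressed, conserved TargetScan targets for a downward shift against all expressed predicted targets. In mouse liver, such shifts mark microRNAs that are, on average, more plentiful.

Reversing the rule to choose mimics fails, because upward shifts on mouse tissue arrays bring no detectable drop in microRNA abundance compared with no shift. A mimic chosen that way could duplicate something already well supplied. Quantify the individual candidates by RT-PCR, then buy inhibitors for those confirmed abundant and mimics for those measured as scarce.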